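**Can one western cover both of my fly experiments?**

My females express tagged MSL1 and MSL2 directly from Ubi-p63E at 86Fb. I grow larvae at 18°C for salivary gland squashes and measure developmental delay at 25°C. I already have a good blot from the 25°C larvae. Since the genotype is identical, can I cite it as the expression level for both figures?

**Best answer:** Blot both, because your squash larvae may contain more protein. This pair, at this site, can be more abundant at 18°C, even though the promoter is constitutive and GAL4/UAS usually weakens with cooling. The evidence is narrow and gives no conversion factor. Run female salivary glands from each temperature beside twofold dilutions, normalize to a loading control, and divide the 18°C value by the 25°C value. Repeat with independent cultures. Above all, confirm your staining pattern at 25°C before using it to explain the delay.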